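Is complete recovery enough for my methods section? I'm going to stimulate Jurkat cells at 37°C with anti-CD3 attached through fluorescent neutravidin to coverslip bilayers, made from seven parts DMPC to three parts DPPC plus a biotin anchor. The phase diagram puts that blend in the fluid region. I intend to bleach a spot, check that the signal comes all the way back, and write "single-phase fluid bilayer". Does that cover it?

Compare your neutravidin's diffusion coefficient with that on coated pure DMPC, and leave out "single-phase". Use identical coverslips and anchor fractions, check by fluorescence that loading is comparable, and bleach replicates at 37°C. Include neighbouring blends, then plot diffusion coefficient and mobile fraction against composition.

Expect both to match the reference at 80–100% DMPC. Your blend gives complete recovery with diffusion about 15% slower, so the endpoint alone hides the difference. Jurkat cells also centralize their receptors later and show weaker tyrosine phosphorylation on it.

The phase diagram describes lipid without protein. On a wafer, your mixture looks even when bare but acquires unidentified features smaller than 300 nm after neutravidin binds. That rests on little imaging and isn't established for glass. If you need to claim nanoscale uniformity, run AFM on your own support at 37°C before and after coating.

If you simply want freely mobile anti-CD3, move well inside the 80–100% range and confirm the match. If you must keep 70:30, report any shortfall that exceeds replicate scatter.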